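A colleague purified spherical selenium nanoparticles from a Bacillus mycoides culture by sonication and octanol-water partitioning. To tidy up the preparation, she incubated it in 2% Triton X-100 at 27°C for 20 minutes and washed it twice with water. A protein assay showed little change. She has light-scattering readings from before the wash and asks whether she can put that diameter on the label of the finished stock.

The stock needs sizing again. Triton removes less of the lipid-rich natural cap than boiling 10% SDS, yet it can cause more aggregation, so retained protein says little about dispersion. It may disturb a stabilizing inner layer, although this is unproven.

She should split three independent batches into untreated and Triton-treated portions, wash them alike, and measure diameter, polydispersity and zeta potential in water in triplicate. She should expect a larger diameter after Triton. Because light scattering becomes unreliable at high polydispersity, she should also look for clusters in several electron microscopy fields.

The cap needs its own measurement. She should assay lipid, protein and carbohydrate on pelleted, resuspended particles, keeping the supernatant separate. With amounts per milligram of dry particles, the fraction removed is 1 − treated/untreated.

Switching to SDS would require the same checks. For unknown reasons, it may leave diameter unchanged or increase it as cap is lost, even for one strain. Findings are mixed across laboratories, so her own measurements should decide the label.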